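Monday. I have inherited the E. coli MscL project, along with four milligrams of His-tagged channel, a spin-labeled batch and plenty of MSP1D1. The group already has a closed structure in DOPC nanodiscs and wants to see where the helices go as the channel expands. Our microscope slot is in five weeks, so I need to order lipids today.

The natural first order would be DMPC, since the channel flattens as it opens. That is liposome logic, though, and DMPC discs leave MscL closed. I need DSPC, which favors expansion in discs despite forming thicker bulk bilayers. It melts near 55 °C, but I will deliberately mix at room temperature and strip detergent overnight at 4 °C. The mechanism is unsettled, and warming might weaken the effect. Before freezing grids, I will compare DEER distance distributions in DSPC and DOPC, proceeding only if DSPC repeatedly departs from the closed prediction.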